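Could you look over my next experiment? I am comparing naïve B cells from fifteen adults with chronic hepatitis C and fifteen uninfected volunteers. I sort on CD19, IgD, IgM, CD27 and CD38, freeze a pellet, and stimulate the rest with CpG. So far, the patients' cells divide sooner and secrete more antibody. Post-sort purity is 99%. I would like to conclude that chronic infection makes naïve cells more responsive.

Sequence the B cell receptors in every donor's frozen pellet before drawing that conclusion. Memory cells respond strongly to CpG, and some sit in the IgD+ CD27− gate, so an excess in patients could produce your result. Your 99% only shows that the cells still match the markers you selected them with.

Count mutations in each sequence as well as calling isotype, because unswitched memory cells also express IgM. Naïve cells should be essentially germline, although a mutation or two does not prove memory origin. Then compare the switched or substantially mutated fraction between groups.

If it is low and similar, keep your sort. If it differs, test whether the response survives adjustment for it, or confirm the effect in single cells. Evidence from different labs is mixed: computational gating suggests up to about a third memory cells, while real sorts appear much cleaner, for unknown reasons. You need your own measurement.

Only if contamination appears should you pilot a CD20-low/mid, CD24-low/mid, CD21-mid gate. It has only computational support, loses many cells and may preserve the disease bias, so repeat the receptor comparison afterwards.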